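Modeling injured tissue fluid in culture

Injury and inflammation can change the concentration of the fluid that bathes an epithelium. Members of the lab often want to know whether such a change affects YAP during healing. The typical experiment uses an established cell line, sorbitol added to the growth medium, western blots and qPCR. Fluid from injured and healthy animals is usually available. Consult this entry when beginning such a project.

1. Measure both fluids by osmometer at several stages, because the disturbance may be temporary. Subtract healthy from injured osmolality in mOsm/kg to obtain the approximate sorbitol addition in mM. Early colon repair after DSS calls for about 100 mM.

2. Keep to that dose, because intensity sets direction. Around 100 mM, YAP loses inhibitory phosphorylation and its targets rise. The familiar 200 to 500 mM increases phosphorylation and so misrepresents a mild disturbance.

3. For 100 mM, add 222 µL of 1 M sorbitol in medium to 2 mL and lyse 20 minutes later. Match the volume with plain medium to control for handling.

4. Normalize phospho-S127 and phospho-S381 to total YAP, and assay CTGF and CYR61, since transcripts confirm activation.

5. Test 0, 50, 100, 200 and 400 mM at fixed density and time. Results elsewhere are mixed, so the reversal may not occur in every system. Recheck for primary cells, other solutes or longer treatments.

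6. Distinguish the mechanisms genetically. The mild response should vanish without OXSR1, while the phosphorylation drop should survive NLK knockdown.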